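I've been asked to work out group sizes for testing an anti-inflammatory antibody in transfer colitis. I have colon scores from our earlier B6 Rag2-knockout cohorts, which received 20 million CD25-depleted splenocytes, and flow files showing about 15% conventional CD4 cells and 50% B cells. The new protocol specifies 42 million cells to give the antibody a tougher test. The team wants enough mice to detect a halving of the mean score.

My calculation depends on the controls getting sick, so I need to check that first. The old dose supplied 20 × 0.15 = 3 million conventional CD4 cells. The new one supplies 6.3 million, plus 21 million B cells and whatever CD25−Foxp3+ cells escape the beads. That combination can rebuild regulatory T cells and prevent colitis despite identical proportions. If control colons are normal, there is no score to halve, and adding mice won't help.

I therefore can't apply the old mean and variance to 42 million. I'll recommend returning to 20 million and adding Foxp3 to the inoculum stain. For 80% power at two-sided 5% significance, I can then start from n ≈ 16 × SD² ÷ difference² per group, with the difference set to half the historical mean.

If the team insists on more T cells, I'll propose purified CD4 cells and get fresh variance estimates. The protective threshold is only loosely known, so any changed inoculum gets piloted beside the old one. I'll judge that pilot by day 28 histology, because weight gain can conceal colitis.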